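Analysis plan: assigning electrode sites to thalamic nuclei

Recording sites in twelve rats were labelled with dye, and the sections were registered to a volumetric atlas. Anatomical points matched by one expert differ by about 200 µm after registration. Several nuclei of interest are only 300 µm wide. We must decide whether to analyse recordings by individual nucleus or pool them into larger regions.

Before pooling, we will test both expert and software on atlas slices distorted by known transforms. The 200 µm may largely reflect her marking, including consistent mistakes that repeats would miss.

She will mark blind, and registration settings will stay fixed. We will separately report her error (truly mapped marks versus atlas landmarks), software error (estimated versus true mapping at true landmark positions) and combined error (registered marks versus landmarks). If hers approaches 200 µm, that figure alone will not justify pooling. Because simulation flatters software, assignments near borders will remain provisional.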